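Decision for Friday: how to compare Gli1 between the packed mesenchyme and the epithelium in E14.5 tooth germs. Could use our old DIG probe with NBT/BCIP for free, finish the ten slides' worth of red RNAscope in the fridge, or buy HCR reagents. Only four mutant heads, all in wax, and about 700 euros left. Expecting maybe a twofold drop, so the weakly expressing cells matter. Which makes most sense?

I'd use the RNAscope. It works well in wax, and countable dots give you the best chance of measuring a twofold drop in weak cells. NBT/BCIP shows the pattern but is hard to quantify, while HCR could take most of your money and some precious tissue to optimize.

Check the kit's expiry and that you have a mouse Gli1 probe in C1. Spend two slides on spare wild type tissue, with Gli1, Ppib and dapB on separately ringed sections. Start around 15 minutes of retrieval and compare 15 with 30 minutes of protease, since embryonic tissue overdigests easily. Use the other eight for two slides per mutant, each with a littermate control at a matched frontal level. Keep the rings small so the reagent covers everything.

The main trap is losing dots against the packed mesenchymal nuclei, which can make weak cells look negative in brightfield and skew the comparison with epithelium. Keep the hematoxylin very pale and, since Fast Red fluoresces, image the same fields through a TRITC or Cy3 filter. Outline compartments in brightfield but count in fluorescence, setting thresholds from dapB at identical settings. How much brightfield misses in tooth germs is uncertain, so score your pilot both ways.

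Count blind at 40x or above, dividing dots by nuclei or area within each compartment, and compare mutant with control compartment by compartment. Your n is four embryos, and percent positive could miss the drop entirely.

Keep the money for repeats or a Ptch1 probe as a second Hedgehog readout. HCR becomes worthwhile if you need several genes in the same section.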